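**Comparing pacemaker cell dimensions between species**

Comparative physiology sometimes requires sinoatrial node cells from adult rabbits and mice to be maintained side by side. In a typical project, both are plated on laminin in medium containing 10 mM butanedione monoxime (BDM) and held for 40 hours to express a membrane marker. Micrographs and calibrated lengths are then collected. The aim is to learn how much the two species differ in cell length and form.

First establish that culture has preserved each population. Mouse cells in BDM become shorter and rounder within 40 hours, as unsupplemented cells do, so an apparent species difference may be a culture artifact. Occasional intact spindles give false reassurance.

For mouse cells, use 20 µM (S)-nitro-blebbistatin, which retains length and spindle fraction. Unmodified blebbistatin at about 6.5 µM retains length at the cost of some spindles. Choose the rabbit dose separately: 25 µM blebbistatin can suit rabbit cells yet may fail in mouse cells.

These recommendations rest on limited evidence, and experience varies among laboratories, so verify them in each species. Divide every isolation among the candidate supplements and an unsupplemented control, and image random wide fields at 0 and 40 hours. Calculate:

Spindle percentage = 100 × elongated cells / all cells, including rounded cells.

Track cells per field to detect detachment. Report midline length alongside the percentage, specifying whether rounded cells were measured, because spindles can remain normal in length while becoming scarce.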